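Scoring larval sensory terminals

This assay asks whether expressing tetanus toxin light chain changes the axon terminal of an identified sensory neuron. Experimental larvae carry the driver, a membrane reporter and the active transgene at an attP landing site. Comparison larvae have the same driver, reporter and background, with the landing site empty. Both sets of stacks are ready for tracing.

1. Confirm the comparison genotype. An extra baseline is needed when controls express inactivated toxin, which can shift branching and mask small effects. An empty site makes no such protein, so these two groups suffice.

2. Count terminal branch points blind to genotype, checking that labeling is similarly bright, because dim branches are easily missed.

3. Subtract the control mean from the experimental mean and give a confidence interval. The controls already show the reporter-only arbor, so this difference estimates the whole effect of expressing the transgene.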